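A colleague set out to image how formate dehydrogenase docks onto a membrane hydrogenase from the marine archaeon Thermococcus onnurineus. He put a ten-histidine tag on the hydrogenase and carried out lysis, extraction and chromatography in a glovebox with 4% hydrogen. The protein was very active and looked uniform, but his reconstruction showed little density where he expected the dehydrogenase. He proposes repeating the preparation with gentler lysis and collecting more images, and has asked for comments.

The 4% hydrogen in the glovebox is a substrate for this enzyme, so the complex may have been reduced throughout purification. E. coli formate hydrogenlyase stays highly active under such gas while losing nearly all its formate dehydrogenase, and changing lysis does not rescue it. In air, it keeps some. Reduction may weaken an electrostatic contact, but that is unproven, and evidence from one enzyme cannot predict this one. More images will not reveal an absent subunit, so he should test the atmosphere first, using the E. coli recipe as a starting point.

1. Grow the cells anaerobically as before and divide one harvest. Handle one half in the box and the other entirely in air, keeping everything else alike.
2. Lyse 10–20 g per half by sonication or pressure in 20 mM Tris pH 7.5, 200 mM NaCl and 1 mM DTT.
3. Remove debris at 4,000g for 15 minutes, and collect membranes at 100,000g for one hour.
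4. Solubilize in 0.5% LMNG for one hour, and include 0.005% in subsequent buffers.
5. Bind to nickel resin and wash at 50 mM imidazole, then elute with a gradient, watching around 70–300 mM.
6. Gel-filter without imidazole. Check each peak for membrane subunits, because a later species may lack them.
7. Pool fractions in which the dehydrogenase co-elutes with the complete core, and identify its band by mass spectrometry.
8. Compare the ratio of dehydrogenase to tagged subunit between the halves, and measure the yield before committing more cells.

If air retains more, he should stay in air through grid preparation and accept partial occupancy and much lower activity. He should present the interface as that of an air-exposed complex and be cautious about the [NiFe] site and membrane junction. His glovebox preparation remains the right material for catalysis and active-site structure. Whether anaerobic gas without hydrogen would preserve both properties needs a separate test.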